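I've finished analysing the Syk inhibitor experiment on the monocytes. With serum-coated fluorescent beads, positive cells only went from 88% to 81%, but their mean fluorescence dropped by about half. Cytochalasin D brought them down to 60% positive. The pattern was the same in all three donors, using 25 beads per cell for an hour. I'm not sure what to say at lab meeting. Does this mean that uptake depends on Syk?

It suggests that uptake partly depends on Syk, but doesn't yet show it. With 60% still positive in cytochalasin D, much of your signal is probably surface-bound beads. Also, 25 beads per cell for an hour nearly saturates the percentage positive, so the halved fluorescence is more informative.

At lab meeting, I'd say: "Syk inhibition roughly halved bead signal per positive cell in three donors. We still need to separate binding from internalisation."

Repeat with about five beads per cell for 15 to 30 minutes, staining outside beads in a second colour, alongside vehicle, ice and cytochalasin controls. Include IgG beads as a Syk-dependent control, since serum engages several receptors, and confirm with an unrelated Syk inhibitor because of off-target effects.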